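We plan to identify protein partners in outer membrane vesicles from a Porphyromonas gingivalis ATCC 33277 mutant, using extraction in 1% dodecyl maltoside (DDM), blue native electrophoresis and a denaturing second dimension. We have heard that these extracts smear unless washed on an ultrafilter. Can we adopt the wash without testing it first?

Subunits migrate together in the native gel, so their second-dimension spots align. Alignment therefore requires compact native bands. Directly loaded vesicle extracts smear, so even abundant complexes can escape recognition.

Diluting 200 µl with 1.8 ml of native buffer containing 0.5% DDM, then reconcentrating to 200 µl on a 100 kDa ultrafilter, retains large complexes and leaves 200/2,000, or one tenth, of any contaminant that passes freely. Applying this to lipid assumes that lipid passes, and its removal is only a possible explanation.

The improved resolution itself is established in your background. Adopt one wash, before adding dye, without a trial.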